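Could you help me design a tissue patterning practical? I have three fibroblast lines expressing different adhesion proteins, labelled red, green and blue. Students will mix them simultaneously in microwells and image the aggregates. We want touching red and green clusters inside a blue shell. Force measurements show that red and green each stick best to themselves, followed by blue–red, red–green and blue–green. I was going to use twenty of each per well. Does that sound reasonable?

Start with far fewer blue cells, and titrate them while holding red and green at twenty each. Blue binds red more strongly than green does. If there is enough blue to cover red during sorting, you may get a coated red ball with green outside. With scarce blue, the same adhesion preferences allow green to attach before the coat spreads.

Try four, eight, twelve and twenty blue cells per well as an exploratory series. Image all three colours on days 1 and 3. A blue patch on red is acceptable early, whereas a complete shell around red suggests too much blue. Extra incubation is unlikely to undo this if the cells have stopped rearranging.

For the class, choose a dose that retains direct red–green contact and eventually covers both clusters. Score those two features separately, and retitrate if you change the number of red cells.

I am extrapolating from thin evidence in mouse stem cell aggregates, on which labs disagree. Run the series yourself first to see whether your fibroblasts behave this way.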